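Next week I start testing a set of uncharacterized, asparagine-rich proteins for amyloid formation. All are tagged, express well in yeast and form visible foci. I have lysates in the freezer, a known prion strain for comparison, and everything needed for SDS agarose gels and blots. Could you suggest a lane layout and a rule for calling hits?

Most people would look for a room-temperature smear that vanishes on boiling. That rule can reject the sturdiest amyloids, which may partly withstand boiling or migrate only after it.

Give every protein two adjacent lanes, one unheated and one boiled in SDS for about 7 minutes. Call a hit whenever either lane contains a polymer smear, even if its partner is blank. Require collapse only of your known prion, as a check on heating. Evidence for the unusual patterns is limited, so follow up hits with thioflavin T and hexanediol tests in cells.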